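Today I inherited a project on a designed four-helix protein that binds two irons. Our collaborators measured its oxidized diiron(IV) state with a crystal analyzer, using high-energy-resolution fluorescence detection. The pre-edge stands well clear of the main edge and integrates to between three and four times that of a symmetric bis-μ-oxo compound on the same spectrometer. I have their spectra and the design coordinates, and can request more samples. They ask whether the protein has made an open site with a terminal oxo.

The analyzer sharpens the peaks, but their strength still comes from 3d–4p mixing. Two bridges pulled tight against one iron can supply that mixing, enough to lift a closed core's calculated area around fourfold. Better resolution doesn't make the area any more specific. My interim reply will say that one or both irons are markedly noncentrosymmetric, with the topology undecided.

First I need a fair set of candidates. I'll optimize even closed, uneven closed and open cores within the bundle, changing the protons on terminal ligands and their hydrogen-bond partners, because those choices move the intensity too.

My most important request is for samples for EXAFS and Mössbauer, since no amount of area fitting will replace those. From EXAFS I want the iron separation to set against each model. Something near 2.8–3.0 Å would suggest closure, and 3.2 Å or beyond would suggest opening.

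From Mössbauer I want to know whether the irons are alike. For each candidate I'll combine both predicted isomer shifts, good to roughly 0.1 mm/s, with the observed quadrupole splitting, which I trust more than a calculated one. An intense, uneven closed core should show well-separated shifts. If we see just one narrow doublet, that model is in trouble. If we see two, I must keep open models in play as well.

Then I'll return to the pre-edge and compare shape, centroid Σ(fE)/Σf and area kΣf, with f the oscillator strengths and E the transition energies. I must fit k and the energy correction to known compounds recorded in this detection mode and processed the same way. I'll assume at least 10% uncertainty on areas.

My rough numbers come from sparse calculations on a different protein, so I'll rederive them for our ligands and spin state. I'll tell the collaborators the site is open only if an open model alone survives all these comparisons.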